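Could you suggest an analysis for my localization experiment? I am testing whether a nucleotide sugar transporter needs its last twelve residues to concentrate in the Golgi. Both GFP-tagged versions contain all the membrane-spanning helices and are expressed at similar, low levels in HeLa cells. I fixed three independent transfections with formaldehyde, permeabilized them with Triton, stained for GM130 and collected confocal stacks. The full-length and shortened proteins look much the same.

Your existing stacks are suitable. Fixed images become risky when a protein exchanges between membranes and a large cytosolic pool, because processing can wash out the free protein or dislodge the bound protein. Both of your constructs are embedded in the bilayer and have no soluble pool. A poorly targeted version should appear in another membrane, such as the endoplasmic reticulum or cell surface, so standard colocalization analysis is appropriate.

1. Confirm that acquisition settings match and that the Golgi signal is unsaturated.
2. Hide the construct names and select roughly 20 to 30 cells for each, spread over the three transfections. Choose them by comparable total expression and intact GM130 staining.
3. Subtract background measured in a cell-free area.
4. Build Golgi masks from GM130 alone. Try the image mean plus five standard deviations as a threshold, inspect the outlines, adjust if necessary, and then keep one rule for everything.
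5. Outline each cell and calculate 100 × summed GFP in the Golgi mask / summed GFP in the cell, using the entire stack.
6. Look for extra signal at the nuclear envelope, in a reticular network, at the surface or in peripheral vesicles.
7. Plot individual cells and transfection means. Report the difference between constructs with its uncertainty, treating transfections as the replicates.

Fixatives do not perform identically in every lab, so make the routine check that your full-length control and Golgi morphology look as expected. You do not need a new live experiment for this question.

If the values agree closely and no other compartment gains signal, conclude that the last twelve residues are dispensable for steady-state Golgi localization under these conditions. If the shortened protein shifts elsewhere, conclude that they contribute. Any claim about sugar transport would need its own assay.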